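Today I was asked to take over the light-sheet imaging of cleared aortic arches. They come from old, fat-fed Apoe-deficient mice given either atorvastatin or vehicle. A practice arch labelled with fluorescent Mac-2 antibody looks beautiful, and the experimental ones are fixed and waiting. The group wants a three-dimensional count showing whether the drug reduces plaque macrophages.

Imaging every plaque in full still leaves me blind to unlabelled cells. Mac-2 marks only macrophages bearing galectin-3, often a minority in lesions this old, and statins raise that proportion. I would probably undercount the vehicle group most and could erase a real benefit.

So I will add CD68 and a nuclear dye before committing the arches. My main comparison will be CD68-positive cells throughout the plaques. For each mouse, I will also divide double-positive cells by all CD68-positive cells and report that separately as phenotype.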